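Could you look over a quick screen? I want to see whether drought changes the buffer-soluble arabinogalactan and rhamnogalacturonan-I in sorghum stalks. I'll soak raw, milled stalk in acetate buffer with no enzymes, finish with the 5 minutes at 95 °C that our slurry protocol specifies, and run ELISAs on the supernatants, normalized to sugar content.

Most people would keep the heating step for consistency, but you have no added enzyme to stop. In raw corn stover and switchgrass soaked in buffer, that step markedly reduces both of your target signals at equal sugar loading. I suspect sorghum is vulnerable too, and you would never see it with every tube heated. To find out, heat a few duplicates and compare them with unheated partners using both antibodies. For the drought screen itself, drop the heat, centrifuge the slurries cold and freeze the supernatants.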